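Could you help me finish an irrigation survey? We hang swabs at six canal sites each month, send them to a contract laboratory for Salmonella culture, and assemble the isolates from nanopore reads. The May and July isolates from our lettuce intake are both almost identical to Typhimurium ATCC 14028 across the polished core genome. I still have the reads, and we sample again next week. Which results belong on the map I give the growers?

A hasty map would drop both positives as control strain carryover, and could hide a real route onto the lettuce. Descendants of 14028 occur in rivers and produce, and even perfectly accurate core sequences can be identical to laboratory stocks. Map both as provisional detections with unresolved origin, then proceed as follows.

1. Ask the contractor, and anyone else who handled the swabs, which controls they used on those dates. Contamination is unlikely if the strain is absent and more plausible if it was handled alongside your samples.
2. Send next week's intake swabs to an independent laboratory that does not use it. Recovery there supports real circulation. Resequencing your isolates cannot exclude contamination during culture.
3. Remove contaminating DNA and sequencing controls, then compare the complete assemblies with the reference. Engineered transposons or markers indicate laboratory origin. Newly gained natural plasmids or prophages favour time outside, though most field isolates lack them.
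4. Ask about upstream livestock and laboratory waste, and verify where related database isolates came from. Similarity alone cannot show that May and July share a source.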